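# Keep hot guanidine lysis short when extracting malaria DNA from blood spots

In dried blood spots with low densities of *Plasmodium falciparum*, around 2,000 parasites/mL, overnight lysis at 65 °C in guanidine thiocyanate and isopropanol leaves parasite 18S rDNA undetectable after silica purification. One hour of lysis gives a clear qPCR signal. The human actin signal improves overnight, so lysing overnight to release more DNA and trusting the host control turns these positive samples into convincing negatives.

1. Prepare lysis buffer containing 3 M guanidine thiocyanate and 16.7% isopropanol by volume. Measure the alcohol carefully, because dropping to 10% sharply reduces the parasite signal while barely changing actin.
2. Lyse at 65 °C for one hour for 18S qPCR. Use two hours for the roughly 2 kb kelch13 target, which amplifies better with the extra hour.
3. Purify straight away. If you cannot finish that day, leave the spots dry until you can.
4. As standard practice, carry a low-density parasite-positive spot and a blank through every batch. If the positive fails, distrust the negatives however good actin looks.

The cause of the overnight loss is unknown. One possibility, which is not established, is that some isopropanol evaporates, leaving parasite DNA intact but poorly bound to silica. Short lysis works whatever the cause.

This behavior is known from one cultured strain in laboratory-made spots, and the time at which loss begins is uncertain. It is not established for field samples, high parasite densities, other organisms, cooler incubations or proteinase K digestion.

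To keep overnight lysis or assess another system, lyse matched low-density spots for one hour and overnight, three each plus a blank, in your usual vessels and seals. Time them to finish together, then purify and run parasite qPCR. If the overnight signal disappears or its Ct rises beyond replicate scatter, use short lysis. If it is no worse and the blank is negative, confirm in your final assay. If both fail, check the alcohol, buffer and PCR. This shows whether loss occurs, but not why.

Overnight lysis works when you only need to detect human actin by qPCR. A failed host control remains a sound reason to reject a negative. A clear parasite positive after overnight lysis, with clean blanks, still shows presence and needs no repeat for a yes-or-no answer.

If you need to detect scarce parasites, lyse for one to two hours, and re-extract spare spots from any samples that tested negative after overnight lysis at 65 °C in this buffer.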